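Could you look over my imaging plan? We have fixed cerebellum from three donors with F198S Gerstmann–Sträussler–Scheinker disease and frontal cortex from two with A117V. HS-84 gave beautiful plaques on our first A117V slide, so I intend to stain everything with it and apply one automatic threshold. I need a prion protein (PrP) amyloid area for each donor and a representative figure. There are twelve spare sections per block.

Validate the cerebellar staining before committing those sections. In F198S cerebellum, HS-84 and pFTAA can leave true amyloid cores unlit and label the material around them, which is probably amyloid-β (Aβ). Your threshold could discard the cores and count their surroundings, giving a total that is too high or too low depending on Aβ load. This can happen even without tau or separate Aβ plaques.

1. Take four consecutive sections per block for thioflavin S, HS-84, a mid-region PrP antibody and an Aβ antibody. Antibodies to the ends of PrP miss the cores. Do not use formic acid retrieval on either dye section.
2. Run your successful A117V tissue alongside them, so that you can tell an unlabelled core from a failed stain.
3. Mark the cores using thioflavin S and PrP before opening the HS-84 images. Then score centres and rims separately. Examine Aβ in all five donors, because a negative centre can have a positive rim.
4. Keep HS-84 only for a variant and region where it reproduces those cores. Your A117V cortex may well pass, but plan on thioflavin S for F198S.
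5. Compare every mask with both immunostains and remove Aβ rims, which thioflavin S can merge with the core. Take care here, since a whole cerebellar plaque covers roughly twenty times the area of its core.
6. Report 100 × confirmed core area / sampled tissue area. List total PrP-immunopositive area separately, as it includes nonamyloid deposits.

For the F198S figure, expect HS-84 to show a dark centre with a fluorescent border. Place the thioflavin S image beside it, and test the border by Aβ double labelling.

The evidence is limited and qualitative, and the Aβ assignment rests on matching staining patterns. Some of your plaques or donors may have no rims at all.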